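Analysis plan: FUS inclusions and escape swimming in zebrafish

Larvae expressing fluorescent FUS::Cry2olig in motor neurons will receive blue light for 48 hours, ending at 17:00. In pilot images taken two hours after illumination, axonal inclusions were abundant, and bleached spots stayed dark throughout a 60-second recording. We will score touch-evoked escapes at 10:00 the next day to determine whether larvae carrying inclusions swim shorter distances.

Seventeen dark hours separate induction from testing, but the pilot covers only two. Bleaching cannot bridge that gap, since material with a six-hour half-life loses just 0.2% per minute. In worm neurons, TDP-43::Cry2olig inclusions can remain immobile after six dark hours yet dissolve around twelve, with the signal eventually becoming mainly nuclear. That timing is approximate and laboratories report mixed results, so we will measure it in our fish.

We will image separate cohorts at 0, 1, 6, 12, 17 and 24 hours, because blue imaging light can restart clustering. Cry2olig-only larvae will run alongside. From mean counts along a fixed axon length, we will calculate R(t) = [N(t) − D(t)] / [N(0) − D(0)], where N represents illuminated larvae and D represents age-matched dark siblings.

Swimming will be scored while R is near one. Until that window is known, illumination will end at 10:00 and testing will follow immediately, with siblings imaged to confirm inclusions. Dark-reared fusion larvae and illuminated Cry2olig-only larvae will serve as behavioral controls. Any overnight group will be analyzed as a recovery experiment.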